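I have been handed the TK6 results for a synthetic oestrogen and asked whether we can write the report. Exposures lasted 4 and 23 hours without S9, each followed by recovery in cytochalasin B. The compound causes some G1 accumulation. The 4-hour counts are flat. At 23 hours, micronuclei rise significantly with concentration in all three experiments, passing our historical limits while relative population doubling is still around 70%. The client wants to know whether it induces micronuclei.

An oestrogen that holds cells in G1 makes me think about exposure time. Oestradiol can appear negative after a day of treatment, even with recovery and substantial toxicity. If both of these arms were flat, I would want 48 hours of exposure and then 23 hours in cytochalasin B before signing anything.

Here, though, the 23-hour arm already shows a reproducible increase at acceptable toxicity. Whatever delay the compound causes, it has not hidden the response. A longer treatment could not overturn that finding, so I have no reason to order one.

I will make the ordinary checks that the solvent controls were time-matched and within range, that the positive controls responded, and that doublings came from parallel cultures without cytochalasin B. Then I will tabulate micronucleus frequency and toxicity at each concentration for both arms. The flat 4-hour result belongs in the report, but one clearly positive arm is enough. My conclusion will be that the compound induces micronuclei in TK6 cells after 23 hours of exposure without metabolic activation.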